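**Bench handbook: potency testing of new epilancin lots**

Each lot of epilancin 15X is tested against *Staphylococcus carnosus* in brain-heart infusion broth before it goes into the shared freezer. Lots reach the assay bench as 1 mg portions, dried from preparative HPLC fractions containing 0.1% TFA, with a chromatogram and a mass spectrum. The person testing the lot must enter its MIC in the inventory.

1. Take up each portion in 3 mL of 2 mM HCl. Plain water leaves trifluoroacetate with the peptide, inflating MICs even when there is too little to affect growth. Much stronger acid risks damaging dehydroamino acids.
2. Snap-freeze and lyophilize to dryness, which carries off the displaced counterion as TFA.
3. Complete at least three rounds, because one may leave some behind. Treat all lots alike so that they remain comparable.
4. Now add sterile water and quantify the peptide before plating, since handling loses material and the chloride salt weighs less.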